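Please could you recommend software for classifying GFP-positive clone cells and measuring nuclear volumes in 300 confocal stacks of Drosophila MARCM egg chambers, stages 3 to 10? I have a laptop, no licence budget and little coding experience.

I'd use Fiji with ilastik. Both are free, need no coding and run on a laptop.

1. In Fiji, check the voxel size, crop to single chambers and record their stages.
2. Train ilastik Pixel Classification on the DNA channel of about ten small crops spanning your stages and genotypes. Paint the gaps between nuclei as background, and leave GFP out so it can't bias the volumes.
3. Export the probabilities to Fiji, threshold them and split touching nuclei with MorphoLibJ's Distance Transform Watershed 3D.
4. Measure volume and mean GFP per nucleus in MorphoLibJ, calling positives against unlabelled cells in the same stack. For membrane GFP, expand the labels slightly for the intensity measurement only.
5. Check against a few hand-outlined examples, then run the rest with ilastik's batch mode and Fiji's macro recorder.

Expect to need separate settings for early and late stages, and exclude nurse cell nuclei by size and position if you want follicle cells.

If your driver is actin-Gal4, it may overcome Gal80 from stage 6, turning non-mutant follicle cells green and diluting any volume difference. Check each stage in identically imaged flies lacking FLP. Unless those are clean or you can confirm genotype independently, base your conclusions on stages 3 to 5.

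If crowded nuclei keep merging, Cellpose usually separates them better, but 3D is slow without a GPU, so use a ready-made Google Colab notebook. Labkit is a simpler alternative to ilastik if you'd rather stay within Fiji.

Report clone volumes relative to neighbours at similar depth in the same chamber, which largely cancels stage differences and axial stretching.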